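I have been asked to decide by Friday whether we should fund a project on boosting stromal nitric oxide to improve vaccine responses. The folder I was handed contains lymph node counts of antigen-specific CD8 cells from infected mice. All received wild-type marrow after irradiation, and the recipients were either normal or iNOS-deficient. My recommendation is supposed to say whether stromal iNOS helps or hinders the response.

These counts arise from cells arriving, dividing, dying and leaving. Irradiated iNOS-deficient recipients can fail to trap lymphocytes although intact knockouts manage it, so I could recommend boosting something that actually suppresses. The evidence is thin, so I should check our mice.

For each chimera type, I need geometric mean node cellularity after infection divided by that of its own uninfected controls, plus the same ratios from unirradiated mice. If deficient recipients sit near one while the others swell, or those controls are missing, I will say these data cannot justify either direction.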